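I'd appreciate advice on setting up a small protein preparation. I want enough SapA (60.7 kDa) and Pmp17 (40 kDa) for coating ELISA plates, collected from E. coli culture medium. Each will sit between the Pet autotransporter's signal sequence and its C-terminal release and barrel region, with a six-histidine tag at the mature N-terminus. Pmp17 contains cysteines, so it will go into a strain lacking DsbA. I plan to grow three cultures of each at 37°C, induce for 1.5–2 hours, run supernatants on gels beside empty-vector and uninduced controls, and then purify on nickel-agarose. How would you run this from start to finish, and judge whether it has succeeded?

Pet exports its cargo through Sec and then across the outer membrane, where cleavage releases it. Cargo must stay fairly unfolded in transit, so omitting DsbA sensibly limits premature disulfide formation in Pmp17.

The histidine tag could conceivably hinder export, since positive charge just after a signal sequence can impede Sec. However, histidines are mostly uncharged at cellular pH, and six add negligible bulk. With the signal peptidase site preserved, a loss large enough to spoil this preparation is unlikely. At roughly 0.1–0.5 μg per well, a plate needs only 10–50 μg, so even a severalfold reduction would be tolerable.

A more practical concern is that spent medium is dilute and can interfere with nickel binding. Concentration and buffer exchange readily deal with that.

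The plan should work as designed. Grow the cultures to an OD600 of about 0.5, induce for 1.5–2 hours, then chill, spin and filter through a low-binding 0.22 μm membrane. Precipitate 1–2 ml with trichloroacetic acid for gels beside the controls and cell pellets. Concentrate the remainder with a 10 kDa cutoff and exchange into 50 mM phosphate, 300 mM NaCl and 10 mM imidazole at pH 8. Bind to nickel-agarose, wash with 20 mM imidazole, elute with 250 mM, dialyse into PBS, quantify and freeze aliquots.

Success means an induction-dependent, anti-His-reactive supernatant band near 60.7 or 40 kDa, plus the tag and any retained Pet sequence, with few host proteins and a dominant matching band in the eluate. Around a milligram per litre is a rough planning figure. Finally, titrate coating at 1–5 μg/ml and confirm that known positive sera separate from negative sera and from wells coated with a mock empty-vector purification.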